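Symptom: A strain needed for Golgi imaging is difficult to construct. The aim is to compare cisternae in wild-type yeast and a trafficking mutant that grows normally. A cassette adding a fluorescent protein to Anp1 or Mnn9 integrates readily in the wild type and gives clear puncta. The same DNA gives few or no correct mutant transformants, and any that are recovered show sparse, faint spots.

Likely cause: The tag may weaken mannosylation that the mutation has already compromised. Separately, defective recycling can deplete these enzymes from the Golgi, which a smaller tag will not correct.

Remedy: Tag SEC7 in both strains as a control. If that works, switch to a marker outside the affected pathway, which also rules out Vrg4. Favor one previously tagged in your mutant, such as Yol107w-3×EGFP for ecm9Δ. Check overlap with Anp1 in wild type, and measure total and punctate fluorescence in both strains before counting. This advice rests on one deletion, so dissect tetrads before claiming lethality.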